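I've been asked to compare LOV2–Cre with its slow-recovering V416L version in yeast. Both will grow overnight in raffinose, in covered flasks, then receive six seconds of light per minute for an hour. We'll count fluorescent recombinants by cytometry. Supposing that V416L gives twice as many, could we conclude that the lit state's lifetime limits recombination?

That inference treats a substitution as a dial for a single property. But a protein's properties share one fold, and an edit aimed at one can spoil another, whose effects then get assigned to the first. I'm reminded of stripping lysines from GFP so that it escapes degradation on stalled ribosomes. The protein also becomes scarce, possibly through misfolding, which makes it a poor reporter of aggregation.

Here I mean to alter lifetime, and could also be altering restraint of Cre in darkness, perhaps by destabilising the dark fold. Overnight excisions would remain in my count, and I'd overstate what a longer lit state achieves.

So I couldn't conclude it yet. Higher dark activity is the sensible starting expectation for recovery mutants in a LOV2 fusion, and V416L can leak strongly. Reports from other labs are mixed, so I'll check ours. Both strains get unlit flasks of equal age, and I'll measure maximal conversion, report dark fractions, and calculate (light − dark)/(ceiling − dark). If V416L leaks, I'll replace it with other candidates. If it stays tight, I'll vary the dark gaps and look for an advantage that shrinks as they shorten. I'll estimate deactivation from those data, since the isolated domain's rate change could greatly exaggerate the fusion's.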